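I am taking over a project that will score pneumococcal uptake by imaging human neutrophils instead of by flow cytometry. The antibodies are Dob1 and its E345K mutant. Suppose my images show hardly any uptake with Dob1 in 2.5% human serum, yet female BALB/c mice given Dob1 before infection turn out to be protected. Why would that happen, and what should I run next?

I would expect this, since Dob1 looks nearly inactive in dilute human serum but drives uptake in mouse serum and protects these mice. That uptake needs something heat-labile, by inference complement. Greater activity in mouse serum might explain the protection, but so might undiluted complement, Fc receptors, or liver and spleen clearance. I cannot choose among them from my images. I will keep screening in human serum, image both antibodies in 2.5% BALB/c serum with the same neutrophils before setting group sizes, and give Dob1 at both the mutant's dose and triple it.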